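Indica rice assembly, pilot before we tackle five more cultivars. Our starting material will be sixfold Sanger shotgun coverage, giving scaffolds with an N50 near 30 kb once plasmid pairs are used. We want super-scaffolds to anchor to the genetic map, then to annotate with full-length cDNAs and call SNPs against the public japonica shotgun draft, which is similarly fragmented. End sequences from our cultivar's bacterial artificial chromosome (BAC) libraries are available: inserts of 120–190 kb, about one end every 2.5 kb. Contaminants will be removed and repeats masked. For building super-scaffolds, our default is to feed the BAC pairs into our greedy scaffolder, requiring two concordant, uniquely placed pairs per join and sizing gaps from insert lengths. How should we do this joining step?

Let's see what a join needs. The links have to be real, and masking, unique placement and two concordant pairs deal with most false ones. There have to be enough of them, and a 30 kb scaffold gets about twelve ends before masking, six pointing each way. But greedy chaining also assumes that the best-linked scaffold is the next one along. Is it?

These inserts are four to six times your N50, so a pair usually jumps over several scaffolds. Imagine ten in a row. The first links to the sixth, the second to the seventh, and immediate neighbours hardly ever link. You could build several interleaved super-scaffolds across one region, each with gaps where the others belong. Every join would pass your test, yet the assembly would be inflated and the chains would compete for the same map position.

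Would demanding more pairs help? No, because those links are already true. Solving all positions jointly would be better, but a 70 kb spread in insert size still leaves small neighbours hard to order. We really want longer pieces before using the BACs.

The cDNAs could bridge a few gaps, though only within genes. What about japonica? It's just as fragmented, but an independent shotgun draft should often break in different places, except at shared repeats. Its scaffolds can therefore bridge your gaps, and yours can bridge its gaps. The risk is importing japonica's arrangement where the cultivars differ, which your own BAC pairs can test at larger scales.

So I'd first order and orient neighbours through unique alignments to japonica, then join those longer pieces with BAC pairs in a joint layout that lets leftover scaffolds sit inside gaps. Reject japonica-guided joins that your BAC pairs or the map contradict, and keep japonica bases out of the sequence so the SNP calls remain meaningful.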